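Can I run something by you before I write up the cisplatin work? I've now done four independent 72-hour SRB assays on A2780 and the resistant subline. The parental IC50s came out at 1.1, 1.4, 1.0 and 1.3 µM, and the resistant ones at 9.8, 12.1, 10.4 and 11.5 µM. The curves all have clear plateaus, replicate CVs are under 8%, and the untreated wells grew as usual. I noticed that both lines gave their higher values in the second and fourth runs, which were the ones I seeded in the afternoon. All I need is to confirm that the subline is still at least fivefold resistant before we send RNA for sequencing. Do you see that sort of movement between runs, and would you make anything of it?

That much movement is normal for a 72-hour SRB assay, and your subline comfortably clears the fivefold bar. The paired resistance ratios are 8.9, 8.6, 10.4 and 8.8, so it is about ninefold resistant. Even your lowest resistant IC50 over your highest parental one gives sevenfold.

I wouldn't make anything of the afternoon pattern. Small differences in seeding density, attachment time or drug dilution can shift both lines together, and two runs at each time can't separate that from chance. The shared shift largely cancels in the ratio anyway.

For the write-up, you can report IC50s of 1.2 ± 0.2 µM and 11.0 ± 1.0 µM (mean ± SD, four independent experiments). Go ahead with the RNA, harvesting both lines together at similar confluence and close to the passages you tested. If you maintain the subline in cisplatin, give it the same drug-free interval you used before these assays, so acute drug responses don't muddy the comparison.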